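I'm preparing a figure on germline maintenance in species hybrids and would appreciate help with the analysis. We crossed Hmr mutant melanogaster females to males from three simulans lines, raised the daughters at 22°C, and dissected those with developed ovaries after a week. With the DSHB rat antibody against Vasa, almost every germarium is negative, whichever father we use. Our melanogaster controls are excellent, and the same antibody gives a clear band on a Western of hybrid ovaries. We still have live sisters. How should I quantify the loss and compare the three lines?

Nearly uniform negatives can arise when germ cells are present but make a Vasa your antibody cannot see. The DSHB monoclonal detects the melanogaster protein and not the simulans protein. In these hybrids, only simulans Vasa has been detectable in germaria and stage 2–3 chambers, with melanogaster Vasa appearing afterward. Older chambers can supply your Western band, and your controls make the recognized protein throughout, so neither validates the counts. Restain using the sisters.

1. Most importantly, get an antibody that recognizes Vasa from both species, and verify it on germaria of your melanogaster stock and your simulans lines. For a rabbit polyclonal, 1:500 after 30 minutes in 3.7% formaldehyde is a starting point, though sera differ.

2. Adjust laser power and gain on the hybrid germaria themselves. Simulans Vasa can be several times less abundant than melanogaster Vasa in hybrid ovaries, so settings suited to your controls may hide it.

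3. Co-stain each cross with the new antibody and the monoclonal. Calculate the miss rate as germaria positive with the new antibody but negative with the monoclonal, divided by all germaria positive with the new antibody. The delay is known only qualitatively, from one cross, and may differ with your lines, temperature and age.

4. Verify empty germaria without relying on Vasa. Traffic jam marks somatic cells, while alpha-spectrin shows round spectrosomes in stem cells and cystoblasts and branched fusomes in cysts. To call something a stem cell, require both a spectrosome and a position in the niche, because differentiating cells can sit at the tip.

5. For each line, report occupied germaria over all germaria scored. Name the antibody and say that only developed ovaries were included.

You will probably still find heavy depletion, but the old staining could have concealed differences among the lines. Label its negatives as having no detectable melanogaster Vasa, and build the figure from the new counts.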